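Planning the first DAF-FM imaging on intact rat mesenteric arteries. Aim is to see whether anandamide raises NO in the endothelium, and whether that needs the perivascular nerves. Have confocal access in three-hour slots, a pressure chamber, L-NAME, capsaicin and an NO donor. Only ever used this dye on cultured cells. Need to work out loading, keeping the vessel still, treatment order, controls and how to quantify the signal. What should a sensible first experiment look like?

Use the first slot to show that you can detect endothelial NO with acetylcholine, and save anandamide until that works. Don't rely on capsaicin alone for the nerve question: in rat mesentery, the CGRP it releases can suppress endothelial NO synthesis for hours, so a lost signal needn't mean anandamide acts through nerves. Plan on one or two vessels per slot, and cannulate and load beforehand if you can.

Mount a well-cleaned third-order artery close to the coverslip at 60 mmHg and 37 °C in HEPES-buffered saline. Load 5 to 10 µM DAF-FM diacetate with 0.02% Pluronic through the lumen for 30 to 45 minutes to favour the endothelium, avoiding bubbles. Flush gently, allow 20 minutes for de-esterification, then stop flow, since shear releases NO. Stretch out any bowing and skip preconstriction. If movement persists, try 1 µM nifedipine in every group, or pin an opened artery flat.

Use a water-immersion objective and minimal 488 nm power, taking a short z-stack every 30 to 60 seconds. Endothelial cells run along the vessel and muscle cells run around it. The elastic lamina between them autofluoresces, so check an unloaded segment. Record ten minutes of baseline, ten of vehicle and ten with 10 µM acetylcholine, then finish with the donor to confirm that the dye responds. Repeat in a second segment after 30 minutes in 100 to 300 µM L-NAME, which should suppress the acetylcholine response but spare the donor's.

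The dye reacts irreversibly, so later sessions need separate segments from each rat for vehicle, anandamide (1 to 10 µM in the bath), anandamide with L-NAME, and anandamide with 300 nM CGRP(8-37), which tests the nerves' main dilator transmitter. If you add a capsaicin arm, use 1 µM for 20 minutes and wash well before loading. In time-matched companion segments, confirm desensitisation and check whether the acetylcholine NO signal survives, since this may vary between preparations. If it falls, that arm can't establish a neural role. Giving CGRP(8-37) from 15 minutes before and throughout capsaicin can protect NO production, but verify its washout. Remember that these only test sensory nerves.

For analysis, align the stacks, outline endothelial cells, subtract background and compare the change in F/F0 slope against vehicle, with rats as your n. Keep settings fixed, and image one fresh field at the end, because illumination alone can brighten the dye and mimic a response.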